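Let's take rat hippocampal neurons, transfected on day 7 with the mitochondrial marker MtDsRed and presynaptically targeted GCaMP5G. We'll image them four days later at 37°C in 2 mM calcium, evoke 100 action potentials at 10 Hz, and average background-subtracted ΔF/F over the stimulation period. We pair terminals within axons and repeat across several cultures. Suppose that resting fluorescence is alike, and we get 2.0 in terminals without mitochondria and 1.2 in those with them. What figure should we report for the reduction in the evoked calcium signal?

The comparison is between two responses normalised to their own baselines. Since resting fluorescence is alike and background has been subtracted, the lower ΔF/F in terminals with mitochondria is not the product of a larger denominator. Pairing within axons also largely matches indicator expression and stimulation history.

One concern is that calcium accumulating over 100 action potentials could saturate GCaMP5G, compressing the difference between terminals. For this to matter much, the brighter group would have to approach the indicator's ceiling. A ΔF/F of 2.0 is only three times resting fluorescence, whereas GCaMP5G can rise by roughly tenfold or more in neurons, depending on resting calcium and targeting. At 10 Hz and 37°C, calcium is also cleared substantially between spikes, so a plateau can simply reflect influx balancing removal. Brief peaks near open channels may be underreported, but substantial saturation of the terminal-wide average is unlikely at these amplitudes. Any mild compression would tend to understate the difference.

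A second consideration is that GCaMP5G binds calcium cooperatively, so a percentage change in fluorescence need not equal the percentage change in free calcium. That would matter for a claim about concentration, but the quantity requested is the evoked signal, which is measured directly.

The reduction is therefore (2.0 − 1.2)/2.0 = 0.40. The figure to report is a 40% lower mean evoked GCaMP5G ΔF/F in terminals with mitochondria than in those without, during 100 action potentials at 10 Hz. This corresponds to an absolute difference of 0.8 ΔF/F, with terminals containing mitochondria giving 60% of the comparison response.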